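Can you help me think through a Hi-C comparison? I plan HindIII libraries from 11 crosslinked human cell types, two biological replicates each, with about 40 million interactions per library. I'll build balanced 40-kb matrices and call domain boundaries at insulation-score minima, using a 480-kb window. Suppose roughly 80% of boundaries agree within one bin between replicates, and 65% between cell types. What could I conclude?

A stretch of chromatin jostles against its neighbours until formaldehyde fixes its contacts over several minutes. It then waits through lysis, HindIII digestion and ligation, largely tethered to those partners. What gets sequenced therefore reflects its neighbourhood at fixation, averaged over many cells.

A fragment that comes loose may ligate to a stranger. Could that hide boundaries? Such products scatter across the genome, so very few land within a particular 480-kb window, where true contacts are dense. Background would have to rival that local signal, which is unlikely in libraries giving 80% replicate agreement. The fragment also meets nearby sequence simply because it belongs to the same polymer, but the sliding window samples the same separations at every position. Distance decay thus supplies a broadly constant baseline rather than localised minima.

Sampling matters more. Forty million interactions give roughly 500 per 40-kb bin, and the window pools many bin pairs. That is adequate for clear boundaries, although shallow minima will sometimes shift or miss the threshold. The 20% replicate disagreement already measures this, together with culture variation.

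The reasonable conclusion is that most boundaries are shared across cell types, with a minority differing. Agreement of 65% is far above the roughly 10 to 20% expected by chance for typical domain spacing, and is about four-fifths of the replicate benchmark. The 15-point gap supports real cell-type variation, but the whole 35% cannot be called cell-type-specific. The best candidates recur in both replicates and show clear differences in insulation score at matched depth.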